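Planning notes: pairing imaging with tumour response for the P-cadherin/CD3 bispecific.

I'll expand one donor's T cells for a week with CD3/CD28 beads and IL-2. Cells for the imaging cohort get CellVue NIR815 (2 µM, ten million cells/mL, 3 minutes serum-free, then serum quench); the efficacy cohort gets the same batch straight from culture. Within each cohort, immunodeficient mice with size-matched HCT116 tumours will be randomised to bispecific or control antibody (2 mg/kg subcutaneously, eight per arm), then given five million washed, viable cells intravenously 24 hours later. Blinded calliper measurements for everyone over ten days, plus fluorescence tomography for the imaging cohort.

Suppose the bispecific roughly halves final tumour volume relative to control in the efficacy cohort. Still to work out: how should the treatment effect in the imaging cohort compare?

The treatment effect is measured with callipers, which respond to tumour bulk regardless of fluorescence. Infiltrating cells and oedema add some volume, and donor T cells may have some alloreactivity against HCT116, but these apply to both cohorts, each of which has its own control arm. The important difference is therefore the labelling.

A membrane dye could impair T-cell proliferation, trafficking or killing. If labelled cells were inactive, the two imaging arms would grow alike, even if dye reached the tumours. However, CellVue inserts into lipid without covalently modifying CD3 or adhesion proteins, and 2 µM for three minutes at ten million cells per mL, followed by serum quenching, is a mild, conventional exposure. Dosing by viable count compensates for immediate losses, and the dye is diluted with each division. Erasing a twofold treatment effect would require a substantial, lasting functional defect, which is unlikely under these conditions. Brief tomography sessions are also unlikely to deliver enough light to injure labelled cells.

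The fluorescence needs a separate interpretation because it reports dye, including any transferred to other membranes or taken up by macrophages from dead cells. Without bispecific-driven recruitment, both arms would probably still show a similar, low tumour signal alongside strong liver and spleen signals. Conversely, local proliferation adds T cells without adding dye. Excess tumour fluorescence over control therefore supports recruitment or retention, but need not scale with killing, and none of this alters the calliper result.

The imaging cohort should show about the same treatment effect, with final tumour volume in the bispecific arm roughly half that of its own control. The appropriate comparison is between the two treated-to-control ratios. With eight mice per arm, a modest gap, such as 0.5 versus 0.6, would be ordinary variation and would not indicate damage from the dye.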